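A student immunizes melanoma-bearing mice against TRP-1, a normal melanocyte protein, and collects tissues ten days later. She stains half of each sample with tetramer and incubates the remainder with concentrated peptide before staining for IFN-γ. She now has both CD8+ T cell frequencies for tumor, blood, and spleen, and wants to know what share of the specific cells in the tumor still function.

How does each signal arise? Tetramer staining needs sufficient receptor density and affinity. Prolonged, abundant peptide can elicit IFN-γ even from impaired cells below that threshold.

Can she divide IFN-γ by tetramer to get her answer? No, because missed cells may outnumber silent ones. She should calculate background-subtracted tetramer/IFN-γ ratios, suspecting undercounting if tumor falls below one while blood stays close. This pattern has limited support, so it needs checking.

Where should she look for dysfunction? Relative to spleen, she should look for higher peptide requirements, dimmer IFN-γ, and less CD107a among responders.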